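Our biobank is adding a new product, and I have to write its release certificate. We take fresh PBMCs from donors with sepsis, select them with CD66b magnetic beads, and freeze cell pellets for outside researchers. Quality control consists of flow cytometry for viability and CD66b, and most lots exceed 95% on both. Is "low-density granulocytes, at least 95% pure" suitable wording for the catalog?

Your purity figure arises from selecting on CD66b and then counting that same marker. In septic PBMCs, both CD66b-high granulocytes and CD66b-low CD14⁺CD15⁻ monocytic cells can bind the beads and score positive. The figure therefore cannot certify granulocyte content.

Make CD14 part of every lot's release test. Stain the input and product for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Display CD66b against CD14 on live singlets, leaving monocytes inside the scatter gate. Set positive thresholds with fluorescence-minus-one controls, and separate dim from bright using the visible populations. CD15 alone may distinguish them poorly.

Then certify each lot as "CD66b⁺ cells enriched from PBMCs, X% granulocytic and Y% monocytic." Mark existing pellets as potentially containing both. To offer a granulocyte product, sort CD66b-high CD14⁻ cells, or remove CD14⁺ cells first and retest.

There is too little evidence to supply a typical percentage, so measure each lot. Do not assume that lots from healthy donors or other diseases behave the same way.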